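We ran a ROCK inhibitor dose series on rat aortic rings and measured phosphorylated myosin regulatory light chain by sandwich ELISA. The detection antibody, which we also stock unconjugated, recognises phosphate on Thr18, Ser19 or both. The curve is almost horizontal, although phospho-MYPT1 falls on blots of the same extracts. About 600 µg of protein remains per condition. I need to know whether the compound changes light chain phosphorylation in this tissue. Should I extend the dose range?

Use your existing extracts first. Light chain that drops from two phosphates to one still registers in your ELISA, so losses of one form can be offset by gains in the other. The essential change is to use the detection antibody for peptide capture and let mass distinguish the forms.

1. Select a protease that leaves both residues and the epitope on one peptide. Trypsin cuts close to these sites, so test binding with synthetic peptides. Predict masses, allowing for missed cleavages and 79.97 Da per phosphate.
2. Obtain heavy standards for the single form, the double form and an unmodified light chain peptide.
3. Denature, reduce, alkylate and digest 100–200 µg per sample. Spike every digest with equal amounts of the standards and desalt on C18.
4. Couple the antibody covalently to magnetic beads and capture overnight at 4°C. Collect the unmodified peptide on separate beads with its own antibody.
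5. Rinse with PBS, then 10 mM ammonium bicarbonate, then water. For dirty samples, begin with buffered 1 M KCl.
6. Release the peptides onto a MALDI plate with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, keeping the spots compact. Verify them by MS/MS and take intensities in linear mode.
7. Pair each endogenous peak with its standard and calculate R = endogenous/standard. At each dose, the corrected change is (R treated ÷ R vehicle) ÷ total light chain fold change.

Draw two dose curves, one for each form. A declining double form is a response whatever the ELISA shows. Do not treat the forms' relative heights as occupancy, because they may be recovered and ionised unequally. Mass alone also cannot say which residue holds a lone phosphate.

Direct evidence for this kind of masking is limited, so compare both curves with the ELISA on matching extracts. Run replicate captures, since technical scatter can reach about a quarter of the value. If both curves stay flat, then try higher doses.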